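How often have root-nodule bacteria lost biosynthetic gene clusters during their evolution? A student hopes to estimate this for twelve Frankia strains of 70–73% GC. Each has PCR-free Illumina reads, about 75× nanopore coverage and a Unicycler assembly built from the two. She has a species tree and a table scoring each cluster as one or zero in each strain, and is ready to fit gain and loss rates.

Consider how a zero arises. Either the strain lacks the cluster, or the analysis missed it. If p is the probability of carriage and m the probability of missing a carried cluster, then

P(zero) = (1 − p) + pm.

Fitting the table directly assumes that m is zero. However, Illumina sampling can collapse locally at extreme GC, even without PCR. Unsampled regions leave holes in the short-read graph, and Unicycler uses long reads mainly to choose paths through that graph. Thus m can stay substantial despite ample data, creating false evolutionary losses.

Reducing m therefore requires an assembly independent of that graph. Assemble each strain's nanopore reads alone, for instance with Canu, and subsample to confirm that size and contiguity have stopped improving.

Nanopore indels introduce a second error by disrupting gene prediction. Hence polish with Illumina reads using Pilon, although R10.4 data at roughly 40× or above gain little. Correction requires uniquely mapped reads, so frameshifts in regions without them remain doubtful.

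If the hybrid omitted sequence, it should be shorter. With long-read length L and hybrid length H, calculate

size excess = (L − H) / H.

Align the assemblies and discount duplicated ends and contaminants. Library bias predicts extra regions with normal nanopore depth and little Illumina depth.

Because either assembly can miss a call, annotate both. Because frameshifts conceal protein homology, match clusters by nucleotide alignment. Because fragments inflate counts, flag split and contig-end clusters.

Raw reads precede all assembly decisions, so map the long ones to a carrier of each missing cluster. Coverage throughout earns a one. A zero requires both no long-read assembly match and no cluster-specific coverage, preferably with reads bridging the flanks. Record anything unresolved as "not detected in this assembly," name the method, and fit the rates with those cells treated as unknown.

This argument does not fix the size of m. Over a tenth of a genome can disappear at such GC, but evidence is sparse and labs disagree, so check every strain.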